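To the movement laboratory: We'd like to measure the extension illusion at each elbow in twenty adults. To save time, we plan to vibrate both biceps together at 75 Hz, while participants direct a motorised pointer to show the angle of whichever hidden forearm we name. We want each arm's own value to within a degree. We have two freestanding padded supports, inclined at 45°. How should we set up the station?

Thanks for the details. You want a separate value for each of two limbs, yet you'll be stimulating them together. Asking about just one doesn't make the nervous system consult just one. When limbs are lined up, it probably draws on how their signals differ, and driving both alike removes that part of the evidence.

Here the signals come from the biceps spindles. If you put the supports side by side, as most people would, expect a 12° illusion to read as 9–10°. It would look perfectly convincing, while falling short by two or three times your tolerance.

A pointer won't prevent this loss of about a fifth, but posture largely does. Keep the judged forearm in front and turn the other support outward by about 90°, still inclined at 45°. That leaves a reduction of only about 0.5°. Swap the arrangement when you change sides.

Begin each trial with a three-second contraction of both arms' flexors at 30–50% effort. Take a baseline judgement, vibrate for 30 seconds, and take another with the vibrators running. Rest until the baseline returns. These figures rest on limited evidence from right arms, so include some single-vibrator trials on each side. With the other forearm turned out, they should agree closely with your two-vibrator trials.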